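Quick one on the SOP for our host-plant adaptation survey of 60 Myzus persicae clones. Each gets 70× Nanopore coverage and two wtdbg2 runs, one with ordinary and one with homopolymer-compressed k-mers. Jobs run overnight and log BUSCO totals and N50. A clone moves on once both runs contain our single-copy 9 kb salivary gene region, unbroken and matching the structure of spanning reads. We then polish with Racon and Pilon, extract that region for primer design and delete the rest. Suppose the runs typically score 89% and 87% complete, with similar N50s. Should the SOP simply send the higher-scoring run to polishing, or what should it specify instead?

It helps to keep your eye on the 9 kb region, because that is the only sequence you keep. It begins in the raw reads, gets assembled twice, and is checked in both assemblies against reads that span it. By the time you choose a run, both candidates already contain an unbroken copy with the supported structure.

BUSCO asks how many conserved genes can be recognised across the whole genome. Before polishing, small insertion and deletion errors can hide genes that are really present, so 89% versus 87% need not predict which assembly would finish better. That would matter if you were keeping the genomes. Here, any genes missing elsewhere belong to sequence you will delete, and the similar N50s give no further reason to prefer either run.

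Next comes polishing. The two k-mer settings change how reads are matched during assembly, and may leave somewhat different draft errors, but compression does not remove homopolymers from the final sequence. Racon and Pilon will apply the same read evidence to whichever draft you choose. With 70× long-read coverage and a correct local structure, the two versions should end up very nearly alike. Polishing both would double that work for 60 clones with little prospect of changing a primer.

Finally, you extract the region. A collapsed duplicate could mislead you here, but the locus is single-copy and its structure has been checked. Aphid clones can be heterozygous, and either run will reduce their alleles to one consensus, so that does not favour one setting. Nor should using different settings for different clones distort the result, since all pass the same local check.

Yes, have the SOP send the run with the higher BUSCO completeness to polishing once both pass your region check. I am confident this is sufficient, because the score is simply a consistent way to pick between two acceptable drafts.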